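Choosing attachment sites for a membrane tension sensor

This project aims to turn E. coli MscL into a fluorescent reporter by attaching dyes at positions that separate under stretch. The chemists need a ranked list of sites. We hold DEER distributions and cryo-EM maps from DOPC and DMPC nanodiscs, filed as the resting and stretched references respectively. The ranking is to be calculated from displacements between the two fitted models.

The DMPC reference is probably closed too, so the ranking could reflect fitting noise. A lipid that is thin in bulk does not necessarily expand MscL in discs.

1. Audit both references. Normalize each DEER distribution P and a simulated closed distribution Q to total one. Find the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F denotes cumulative probability and Δr bin width. High overlap and little distance indicate closure.
2. Remake the stretched reference in DSPC, which favors expansion when assembled far below its 55 °C transition. Use His-tagged MscL, untagged MSP1D1 and lipid at 1:1:80 by moles, dissolving the lipid in 20 mM cholate and 0.05% DDM.
3. Hold for 40 minutes at room temperature, extract detergent with beads overnight at 4 °C, and use nickel resin to exclude empty discs.
4. Repeat the audit before imaging, requiring a reproducible shift beyond DOPC.
5. Rank helix segments, since side chains will probably be unresolved.
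6. Test the sensor under applied tension, because this partial expansion may not represent behavior in liposomes.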